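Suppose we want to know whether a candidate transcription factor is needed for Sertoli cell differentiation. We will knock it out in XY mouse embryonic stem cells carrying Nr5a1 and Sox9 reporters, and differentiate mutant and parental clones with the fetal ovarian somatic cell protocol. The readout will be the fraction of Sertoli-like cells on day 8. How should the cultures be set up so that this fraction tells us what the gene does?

The usual approach is to run the protocol unchanged and let the Y chromosome decide the fate. Its flaw is that the parental cells then become female-like, with high Foxl2 and almost no Sertoli-like cells. A knockout cannot visibly reduce a population that is already nearly absent.

We can derive a better design from what a cell must do to be counted.

First, it must switch on Nr5a1, which requires early WNT activation. We therefore follow the ovarian protocol until day 4 after aggregating the epiblast-like cells, keeping CHIR99021 at 14 μM for the first two days. KnockOut Serum Replacement can be 10% or 15%, provided every clone gets the same.

Second, it must take the male path, and this is the decisive step. Increasing FGF9, even to 100 ng/mL, makes no notable difference, whereas the WNT inhibitor IWR1 does shift the fate. On day 4, we give each genotype 20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9, alongside a vehicle control.

Third, it must be identified correctly. On day 8, we count cells high in both Nr5a1 and Sox9. A related Pax8-positive lineage shares those markers and can inflate the count, so we also measure Amh and Foxl2 in Nr5a1-positive cells. Relative to vehicle, the count and Amh should rise and Foxl2 should fall.

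Finally, because the cultures remain mixed, we sort PDGFRα-negative cells high for both reporters for any further analysis.

Is this certain to work in our clones? No. Sorted cells support spermatogenesis to the haploid stage in cultured testes, but that function is established in a single reporter line. Sertoli markers appear in other lines, on the strength of unquantified staining.

We therefore test the parental clone first. If its markers fail to shift, we check Nr5a1 induction and the inhibitor dose. If they shift, we compare the genotypes under IWR1.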